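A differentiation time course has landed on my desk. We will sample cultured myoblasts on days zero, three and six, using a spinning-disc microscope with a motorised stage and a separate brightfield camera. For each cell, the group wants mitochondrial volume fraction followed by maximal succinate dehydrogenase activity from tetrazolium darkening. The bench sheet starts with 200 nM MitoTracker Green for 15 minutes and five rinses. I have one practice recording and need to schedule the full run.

Before booking anything, I am changing the label to GFP targeted to the mitochondrial matrix. Even this brief MitoTracker Green exposure can reduce the activity we want to measure. Extra rinses and an artificial electron carrier do not prevent that, and a different camera cannot either. Thiol binding might explain it, but that is unproven. Normalising to day zero would assume an equal loss at every stage, which I do not know.

Ahead of each time point, I will incubate cells with the manufacturer's dose of CellLight Mitochondria-GFP for 24 hours at 37 °C and rinse with PBS, keeping our own serum schedule. I will save the positions of separate, uniformly fluorescent cells and take stacks at 0.5 µm spacing. Deconvolution and thresholding give mitochondrial volume, which I divide by cell volume. Every stage gets GFP, since its tendency to give larger volumes than dye could otherwise mimic mitochondrial growth.

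The reaction runs at 22 °C in 0.1 M phosphate buffer, pH 7.4, containing 80 mM succinate, 1.5 mM nitroblue tetrazolium, 1 mM methoxyphenazine methosulphate, 0.75 mM azide and 5 mM EDTA. I will titrate succinate to establish saturation.

Every 15 seconds I will capture calibrated optical density at 570 nm, masking nuclei. The slope over the linear window, around eight minutes, minus the slope without succinate, gets divided by (26,478 M⁻¹ cm⁻¹ × path length in cm). I must establish the brightfield path length separately from the confocal slice thickness. Dividing again by volume fraction gives activity per mitochondrial volume.

Both the dye's effect and GFP's apparent harmlessness rest on sparse evidence from airway smooth muscle. At each stage I will therefore test 20–30 imaged GFP cells against a similar number of unlabelled sisters. If transduction fails, I will stain some dishes for volume, assay others unstained and report only population averages.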